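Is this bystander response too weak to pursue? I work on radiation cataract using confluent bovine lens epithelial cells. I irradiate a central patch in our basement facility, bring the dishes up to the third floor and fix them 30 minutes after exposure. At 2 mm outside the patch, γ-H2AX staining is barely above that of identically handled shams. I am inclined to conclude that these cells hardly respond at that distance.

**Best answer:** Your trip upstairs may be hiding a response. Neighbouring cells appear to renew the signal as they pass it along, and stirring the medium probably dilutes the messengers they need. Shams cannot correct this, since they lack that signal.

Leave a set warm and untouched in the irradiator until fixation. Compare it with a carried set fixed at the same time, subtracting each set's own shams. The difference at 2 mm estimates your loss. Evidence is limited and may not extend to lens cells, so check, and meanwhile call your values probable underestimates.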